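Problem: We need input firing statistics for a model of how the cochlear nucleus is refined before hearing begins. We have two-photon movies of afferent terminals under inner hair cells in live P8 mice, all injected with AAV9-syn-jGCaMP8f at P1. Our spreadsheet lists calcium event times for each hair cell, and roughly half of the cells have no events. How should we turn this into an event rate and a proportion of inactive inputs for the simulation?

Remedy: Obtain new baseline recordings before fitting either parameter. Neonatal viral labelling of these terminals can yield around a tenth of the events seen with transgenic GCaMP6. Expression is probably too weak to lift small transients above noise, so your model would inherit too little drive and falsely silent inputs.

Image age-matched Snap25-GCaMP6s pups, or NeuroD1-Cre pups carrying Cre-dependent GCaMP6f, for at least five minutes per field. Compute ΔF/F0 = (F − F0)/F0, with F0 as baseline fluorescence. Keep peaks above twice the trace's standard deviation and wider than 200 ms at half maximum. Pool each hair cell's terminals, merge peaks within one second, and divide by duration. Expect an average of one or two events per minute. These are calcium transients, so converting them into spikes requires a separate assumption.

Meanwhile, use your existing rates only as lower bounds. Do not multiply them by ten, because that factor rests on little evidence and cannot restore event timing. Plot rate against terminal brightness and noise to see whether your inactive inputs are simply the hardest to detect.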